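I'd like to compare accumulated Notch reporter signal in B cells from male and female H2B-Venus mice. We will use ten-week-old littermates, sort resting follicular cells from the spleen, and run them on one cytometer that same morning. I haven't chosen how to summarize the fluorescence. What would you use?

Whenever brightness stands in for history, I ask whether the cells are passing through a change that could erase the record. That matters for this reporter, which dilution alone doesn't explain. B cells advancing toward plasma cells are more often dim than their division-matched neighbors, perhaps because they dispose of the protein. Around half of marginal zone cells, apparently the more differentiation-prone half, are dim even before culture despite high Hes1.

Your cells, though, are resting follicular cells, which retain the reporter, and you will measure them without stimulation. The ordinary summary will serve. Keep detector settings constant, take the median Venus intensity of live singlets, and subtract the median of reporter-negative follicular cells. Compare the sexes using one value per mouse.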